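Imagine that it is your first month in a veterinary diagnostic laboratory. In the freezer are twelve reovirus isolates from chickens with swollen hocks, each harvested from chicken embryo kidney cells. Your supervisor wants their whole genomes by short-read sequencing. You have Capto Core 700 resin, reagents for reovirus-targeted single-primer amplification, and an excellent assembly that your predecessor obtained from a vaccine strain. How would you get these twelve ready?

You need one more ingredient, and that is a set of DNA probes for chicken 18S, 28S and mitochondrial RNAs. Big host molecules probably slip past the resin, and amplification cannot outcompete them, so ordinarily just one to five reads in a hundred from a field isolate are viral. Culture-adapted vaccine strains can do far better and mislead you. After resin treatment and extraction, anneal the probes, cut the bound RNA with RNase H, clear the probes with DNase I and purify on beads. Only then reverse transcribe. Usually, more than half your reads will now be virus.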